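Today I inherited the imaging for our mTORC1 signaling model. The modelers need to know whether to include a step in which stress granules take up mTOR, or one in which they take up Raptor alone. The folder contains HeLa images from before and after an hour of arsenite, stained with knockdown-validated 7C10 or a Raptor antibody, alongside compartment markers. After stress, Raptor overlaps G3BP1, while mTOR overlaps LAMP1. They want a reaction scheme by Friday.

It is tempting to write that Raptor travels alone, but that rests on 7C10 being able to see mTOR in granules. This clone shows the lysosomal pool and can miss the granule one. Its knockdown validation only tells me that the visible signal is specific.

Before drawing the scheme, I need a granule-detecting antibody such as Santa Cruz sc-1549-R. If I cannot get it, I will screen antibodies against other mTOR epitopes on arsenite-treated cells. Since 7C10 and sc-1549-R are both rabbit, I will prepare matched coverslips, stressed and unstressed. One of each pair gets 7C10 plus LAMP1, and the other gets sc-1549-R plus G3BP1. For each, I will divide mean intensity inside the marker mask by that in adjacent cytoplasm.

Support for the antibody difference is only qualitative, so the granule stain needs its own knockdown control. If it is enriched and knockdown removes it, granule-associated mTOR belongs in the model. I cannot supply percentages per compartment, because the two antibodies share no intensity scale. Nor will I label lysosomal mTOR as intact mTORC1 where Raptor has left.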